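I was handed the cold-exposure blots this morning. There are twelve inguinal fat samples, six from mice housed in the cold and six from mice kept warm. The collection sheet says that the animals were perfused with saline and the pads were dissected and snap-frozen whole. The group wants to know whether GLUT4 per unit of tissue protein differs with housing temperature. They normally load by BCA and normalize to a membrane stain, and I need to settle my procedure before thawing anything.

The essential step is to image total protein straight after transfer and use it as the denominator for each GLUT4 band. That works provided the protein in the lane really comes from the sample.

When would it come from somewhere else? I would worry if these were adipocytes released by collagenase in a BSA buffer. Those cells are so poor in protein that the albumin remaining after several washes can claim a sizable share of the BCA reading. Expression then looks too low, and antibody caught on albumin at 60–65 kDa can pass for GLUT4. For cells destined for immediate lysis, I would drop BSA from the digestion onward.

These pads, however, were frozen whole. They never met an isolation buffer, so no BSA was added, and the group's usual procedure stands.

1. I will homogenize each pad in SDS lysis buffer with protease inhibitors, keeping the ratio of tissue to buffer constant.
2. I will spin at 14,000 × g for 10 minutes and draw off the aqueous layer without taking up fat.
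3. After the BCA assay, I will run pooled lysate at 2.5, 5, 10 and 20 µg. For both the stain and the antibody, a lane's fraction of the summed signal divided by its fraction of the summed load should be close to 1. Matching replicates would not tell me this, since saturated bands also match.
4. If 10 µg is in range, I will load that amount, alternating cold and warm samples across the gel, then transfer and capture the stain.
5. I will probe for GLUT4, subtract background from the band near 54 kDa, and divide by total lane signal.

That gives me one value per mouse to compare between temperatures. I will report it as GLUT4 in whole adipose tissue, which is what the group asked for.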